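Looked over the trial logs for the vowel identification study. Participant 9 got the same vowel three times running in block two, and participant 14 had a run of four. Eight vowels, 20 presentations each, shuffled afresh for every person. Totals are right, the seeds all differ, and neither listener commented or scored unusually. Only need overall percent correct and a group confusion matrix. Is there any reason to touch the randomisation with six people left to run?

No, leave the randomisation as it is. Those runs are what a proper shuffle produces. With eight vowels presented 20 times each, roughly 85% of listeners will get a run of at least three somewhere, and about one in five will get a run of four or more.

Correct totals and different seeds are the checks that matter. Any small effect of the preceding vowel will be spread across the different orders, so percent correct and the group confusion matrix are fine. Keep all the data from participants 9 and 14, and run the last six the same way.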